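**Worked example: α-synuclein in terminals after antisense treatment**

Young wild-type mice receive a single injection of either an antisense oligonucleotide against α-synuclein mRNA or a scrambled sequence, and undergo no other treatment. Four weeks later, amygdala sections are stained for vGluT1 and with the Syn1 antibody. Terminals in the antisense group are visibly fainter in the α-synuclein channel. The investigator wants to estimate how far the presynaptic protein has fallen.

The Syn1 images are suitable for this estimate. Faint Syn1 staining becomes ambiguous when α-synuclein is aggregating, as it does after fibril seeding, because residues 91–99 may become inaccessible. Such tissue calls for confirmation with a C-terminal antibody. These animals, however, are young, wild-type and unseeded, and their treatment simply reduces synthesis. There is no reason to expect aggregates to hide the epitope, so the ordinary single-antibody analysis applies.

Identify terminals in the vGluT1 channel, which keeps faint ones in the sample, and compare their density between groups. Measure Syn1 intensity within each outline, subtract background, and calculate a mean for every mouse. The percent reduction is 100 × (1 − antisense mean / scrambled mean), with mice serving as the replicates.

If a positive fraction is also wanted, take the threshold from a negative control, ideally knockout tissue, and use it throughout. Intensity remains the main result because partial knockdown can leave protein in terminals that fall below the threshold. The decrease can be reported as a reduction in presynaptic α-synuclein.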